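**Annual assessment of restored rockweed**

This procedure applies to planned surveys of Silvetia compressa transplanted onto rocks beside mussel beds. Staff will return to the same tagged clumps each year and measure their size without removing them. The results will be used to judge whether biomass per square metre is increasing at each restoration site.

An estimate based on widest girth could credit the restoration with bulk that belongs to mussels. Field experience with the related Ascophyllum suggests that they inflate this measurement and that heavily fouled shoots can break when separated.

1. Record length, fouling and girth 2–3 cm above the holdfast at every survey, because settlement varies between years. Measuring there disturbs plants little, although the error avoided is unmeasured and the fit may be poorer.
2. Keep tape height and tension fixed so that years are comparable. Add widest girth only where branches part unharmed.
3. Measure, harvest, clean and weigh untagged plants, since Silvetia needs its own equation. Regress log mass on log(length × basal girth), back-transform with a bias correction, sum and divide by area.
4. To choose a girth, measure length and both girths twice on about 20 heavily fouled plants outside the plots. Harvest, clean, remeasure and weigh them.
5. Prefer widest girth if it breaks nothing and agrees across repeats and cleaning. Otherwise use the base if it meets those conditions. If both are inflated, estimate the bias from predicted and actual weights.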